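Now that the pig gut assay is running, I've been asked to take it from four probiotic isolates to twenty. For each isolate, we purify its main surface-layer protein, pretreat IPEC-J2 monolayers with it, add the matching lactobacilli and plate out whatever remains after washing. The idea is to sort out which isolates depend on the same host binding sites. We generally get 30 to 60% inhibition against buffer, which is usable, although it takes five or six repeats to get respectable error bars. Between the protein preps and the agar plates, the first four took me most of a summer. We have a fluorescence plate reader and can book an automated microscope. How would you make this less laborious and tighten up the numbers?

I'd switch to fluorescent bacteria in 96-well plates and use competition between whole cells to decide which proteins are worth purifying.

Label washed bacteria with about 10 µM CFDA-SE for 30 minutes at 37°C. Add roughly 50 per cell to confluent monolayers in black, clear-bottomed plates for an hour, wash three times, fix and stain with DAPI. Image about nine fields per well and count automatically, recording the fraction in clumps too. The microscope lets you exclude damaged monolayer, while the reader is quicker for strong binders. Check labelling for each isolate, and validate against plate counts for one you know.

To group the isolates, pretreat with a tenfold excess of each unlabelled one and challenge with your original four, labelled. Inhibition by an isolate's own protein doesn't show shared sites, so you need these cross combinations anyway. Whole cells can also block by crowding or coaggregation, so confirm with protein from one or two members per group.

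Extract those in parallel with 5 M LiCl, dialyse, and skip further purification if a gel shows one dominant band. S-layer proteins tend to precipitate as the salt goes, so measure what stays soluble. Because they self-assemble, protein bound to the monolayer might also capture the matching isolate and mask inhibition. Suspect this if weak blocking comes with more clumps than in buffer wells. In that case, rely on another group member's protein that doesn't cause clumping, alongside a nonbinding control at the same molarity.

For tighter numbers, use four wells per condition, keep monolayer age and bacterial growth phase fixed, and normalise to buffer controls on each plate. Three independent days may then be enough.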